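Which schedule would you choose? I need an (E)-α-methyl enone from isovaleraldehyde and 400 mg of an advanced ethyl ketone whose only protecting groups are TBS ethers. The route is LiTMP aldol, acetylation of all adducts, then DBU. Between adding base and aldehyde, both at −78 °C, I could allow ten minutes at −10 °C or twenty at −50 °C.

Best answer: People often fear for their protecting groups with this much base, but TBS ethers suit the sequence.

Your choice looks unimportant because it affects intermediates whose stereochemistry will later be erased. Yet different intermediates can leave by different paths, passing an early bias on to the product. The warmer hold probably shifts your aldol diastereomer ratio towards adducts that eliminate less selectively. You would save ten minutes and could lose about a quarter of your enone as Z.

Take the second schedule. Enolization temperature can govern the eventual alkene geometry, and DBU cannot be trusted to even things out. On the limited evidence available, complex ethyl ketones give around 3:1 E/Z once warmed past −30 °C, against excellent E selectivity at −50 °C. Add 2 equivalents of LiTMP dropwise, stir for 30 minutes at −78 °C, and follow the twenty-minute hold with a probe in the liquid. Then recool and add 1.5 equivalents of aldehyde.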